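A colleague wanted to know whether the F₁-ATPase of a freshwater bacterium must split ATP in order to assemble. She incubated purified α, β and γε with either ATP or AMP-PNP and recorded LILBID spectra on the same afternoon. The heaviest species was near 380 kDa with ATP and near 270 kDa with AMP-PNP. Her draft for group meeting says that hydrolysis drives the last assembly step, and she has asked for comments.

The whole conclusion rests on a single analogue. AMP-PNP resists hydrolysis, but it is also a slightly different ligand, and incorporation of the third αβ pair appears unusually sensitive to changes at the nucleotide site. The missing 110 kDa matches one pair without revealing why it is missing.

She should repeat the experiment with ADP, ATPγS and a nucleotide-free tube beside the original two. Each needs α, β and γε at 3:3:1, 2 mM MgCl₂ and, where present, 2 mM nucleotide, for one hour at 4 °C. Both additives must stay in the measurement buffer.

She should then assign each tube's largest species from M(γε) + n[M(α) + M(β)], using settings at which ATP gives n = 3. If ADP also reaches three, ATP hydrolysis is unnecessary, whatever AMP-PNP does. Gel filtration of the AMP-PNP sample would be useful too, since a fragile ring might break during measurement.

This behaviour of AMP-PNP is not reported consistently, so she needs to test it herself before rewriting the claim.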